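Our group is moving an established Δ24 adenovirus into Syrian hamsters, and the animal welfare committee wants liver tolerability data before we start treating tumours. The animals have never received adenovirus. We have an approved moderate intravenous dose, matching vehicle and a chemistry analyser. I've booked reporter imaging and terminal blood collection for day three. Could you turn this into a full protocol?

The essential change is to add an early bleed. In mice, capsid-associated death of Kupffer cells, the liver's macrophages, accompanies an enzyme rise around 12 hours that may disappear by day three. Later injury is linked to viral gene expression in the liver and can be severe. Either sample alone could falsely reassure your committee.

1. Pilot 6, 12, 24, 48 and 72 hours against vehicle, staggering animals to respect blood volume limits. The 12-hour choice has limited support even in mice, and laboratories disagree about late injury. Do not assume hamsters share the early-only pattern that some vectors show in BALB/c mice, particularly as hamsters support more viral replication.
2. In the main experiment, sample treated and vehicle animals at about 12 hours and at 48–72 hours. Adjust these times to the pilot, but retain both windows. Image the reporter separately, since brightness is no substitute for chemistry.
3. Document physical particles as well as infectious units. Matching infectious doses can conceal different capsid loads.
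4. Agree humane endpoints beforehand. Look for lethargy, prostration and bluish extremities 10–30 minutes after injection, because these signs can pass quickly. Continue observations and weighing through 72 hours.
5. Assay ALT and AST for hepatocyte damage, plus LDH as a nonspecific indicator of Kupffer cell death. Avoid haemolysis, which inflates AST and LDH.
6. Compare treatment with vehicle at each time. With several arms, use one-way ANOVA followed by Dunnett's test against vehicle or Tukey's between vectors. With your two arms, this reduces to a t test.
7. Interpret the chemistry alongside signs and weight. If you have antibodies validated for hamsters, check Kupffer cell loss by flow cytometry in extra animals at 12 hours.

Report both windows, and limit your conclusion to a first dose in hamsters. Repeat doses may behave differently, and these data cannot establish safety in patients.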